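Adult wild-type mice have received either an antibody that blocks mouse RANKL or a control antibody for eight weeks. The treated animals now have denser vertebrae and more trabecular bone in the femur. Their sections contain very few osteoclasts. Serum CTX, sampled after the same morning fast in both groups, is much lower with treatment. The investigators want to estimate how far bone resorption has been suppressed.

Osteoclasts release CTX as they digest bone collagen, so its serum concentration is approximately a constant multiplied by cell number and by activity per cell. With similar clearance in both groups, the constant cancels:

Treated CTX / control CTX ≈ treated total resorption / control total resorption.

Interpretation becomes difficult when number and activity move in opposite directions. A dense skeleton crowded with defective osteoclasts can yield high CTX although each cell does very little. That situation calls for measuring resorption directly in cultured cells.

Here the sections show very few osteoclasts, as expected when the signal for their formation is blocked. There is no expanded population to prop up the marker, and fewer cells, lower CTX and more bone all point the same way. The ordinary calculation therefore holds:

Percent suppression ≈ 100 × (1 − treated CTX / control CTX).

Compare log CTX between groups, with the mouse as the unit. Exponentiate the difference and its confidence limits to obtain the ratio, insert these into the formula, and report the result as the marker's estimate of reduced whole-body resorption.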